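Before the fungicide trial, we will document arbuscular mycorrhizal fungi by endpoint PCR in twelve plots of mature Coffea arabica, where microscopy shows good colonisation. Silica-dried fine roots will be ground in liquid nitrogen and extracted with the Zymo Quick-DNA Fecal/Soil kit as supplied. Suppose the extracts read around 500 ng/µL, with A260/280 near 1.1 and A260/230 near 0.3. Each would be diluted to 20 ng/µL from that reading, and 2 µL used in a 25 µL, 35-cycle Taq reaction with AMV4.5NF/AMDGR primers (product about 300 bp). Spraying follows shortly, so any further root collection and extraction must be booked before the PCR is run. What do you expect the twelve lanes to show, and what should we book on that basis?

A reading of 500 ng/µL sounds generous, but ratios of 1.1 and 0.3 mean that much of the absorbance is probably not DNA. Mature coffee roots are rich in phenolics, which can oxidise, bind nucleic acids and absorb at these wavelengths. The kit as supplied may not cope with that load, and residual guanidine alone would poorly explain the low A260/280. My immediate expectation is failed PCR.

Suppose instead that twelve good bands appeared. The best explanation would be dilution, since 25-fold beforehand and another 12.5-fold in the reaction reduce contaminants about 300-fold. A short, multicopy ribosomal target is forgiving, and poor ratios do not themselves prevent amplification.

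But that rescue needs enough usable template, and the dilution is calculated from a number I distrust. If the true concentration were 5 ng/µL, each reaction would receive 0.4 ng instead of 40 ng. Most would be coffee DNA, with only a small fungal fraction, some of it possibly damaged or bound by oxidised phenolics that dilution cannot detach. How many targets would that actually leave? If just one percent were fungal, there would be 4 pg, or a few dozen genomes of roughly 150 Mb, each with several ribosomal copies. Hundreds of short templates are normally enough for 35 cycles, even with some damage. My pessimistic figures therefore do not predict blank lanes, and I should drop my first expectation.

Inhibition remains possible, and no calculation from absorbance can settle it. What has been found experimentally with coffee roots, on a modest base, is that extracts from soil kits with inhibitor removal usually give this product after dilution despite very low ratios. CTAB extracts can read slightly cleaner and still fail, so switching would offer no assured gain. Only amplifying the extracts will show how a particular batch behaves.

I expect most or all of the twelve lanes to show the band at about 300 bp. I would proceed with the planned dilution and book no replacement sampling or extraction. Include a water blank, and if an odd lane is empty, retry that same extract with more and less template. I am reasonably confident, although band strength may vary between plots.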